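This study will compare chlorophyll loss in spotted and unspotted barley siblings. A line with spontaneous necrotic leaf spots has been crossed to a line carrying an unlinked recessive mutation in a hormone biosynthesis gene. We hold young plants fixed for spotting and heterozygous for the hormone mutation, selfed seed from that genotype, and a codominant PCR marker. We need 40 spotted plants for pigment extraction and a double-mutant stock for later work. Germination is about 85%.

The heterozygote's phenotype will be established before the main sowing, because heterozygotes make up half the family and can change the spotted yield threefold. The mutation's recessive label does not settle this. In Arabidopsis atips1, one copy of the normally recessive sid2 mutation prevents lesions, giving three clean offspring per lesioned one. That evidence is limited to one allele combination, and our barley spots may not depend on the hormone at all.

1. We will grow marker-confirmed heterozygotes beside the spotted parent under conditions that bring on spotting. Clean heterozygotes beside reliably spotted controls will suggest dominant suppression.

2. We will score a preliminary batch of selfed progeny, with controls matched for light, day length and age at induction. Counts will be tested against both 3:1 and 1:3 by chi-square, and both classes will be genotyped. Excess clean plants will not be dismissed as escapes if the controls spot reliably.

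3. We will calculate the spotted fraction as p = a/4 + b/2 + c/4, where a, b and c are the spotting frequencies with zero, one and two hormone-mutant alleles. Complete suppression gives 0.75 if recessive and 0.25 if dominant. Until these frequencies are known, space will be booked using 0.25.

4. We will choose N to satisfy Np − 2√(Np(1−p)) ≥ 40, giving about 97.5% confidence of enough material. At p = 0.25, this means 211 plants, or about 250 seeds. A sowing based on recessiveness would supply fewer than half the required plants if suppression proved dominant.

5. Double mutants will be identified by marker. Under dominant suppression, two thirds of unspotted plants will be heterozygous and will not breed true. Spotted plants should then carry two functional copies, which will serve as a check.

We will repeat the heterozygote test if the inducing conditions become stronger.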